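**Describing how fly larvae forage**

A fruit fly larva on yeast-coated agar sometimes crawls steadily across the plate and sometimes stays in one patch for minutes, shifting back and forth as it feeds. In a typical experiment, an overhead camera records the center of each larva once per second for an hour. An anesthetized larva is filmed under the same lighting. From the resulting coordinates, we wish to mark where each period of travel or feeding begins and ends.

Use a hidden Markov model with Student's t emissions, a shared covariance and a fixed switching penalty. The customary Gaussian emissions can fail even on log speed. A twitch or tracking error fits neither state, but Gaussian tails fall so steeply that one state wins overwhelmingly, forcing a false switch. Heavy tails limit the evidence that such a frame supplies.

1. Calculate successive velocities v₁ and v₂. Set the reversal flag r to 1 when v₁·v₂ < 0 and to 0 otherwise. This replaces turning angle, which is unreliable at low speed.
2. Calculate speed and acceleration, taking |v₂−v₁|/Δt ordinarily and |v₂+v₁|/Δt at reversals. Their correlation can help identify local movement.
3. Transform each by asinh(value/noise), measuring noise from the anesthetized larva. Call the pair x.
4. Give each state a mean μ, covariance C and reversal probability p. Its emission is proportional to pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/ν)^(−(ν+2)/2), where ν = 5, S = C(ν−2)/ν and q = (x−μ)ᵀS⁻¹(x−μ).
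5. Fix the switching probability at Δt/τ. Start with τ = 86,400 s, or 300 s for rapid changes. This constant sets an evidence threshold, so even the larger value permits minute-long bouts.
6. Fit one state and split it into two copies with slightly different speeds.
7. Alternate forward-backward with posterior-weighted updates of p, μ and C until convergence, keeping transitions fixed and C pooled across states.
8. Run one unconstrained pass to obtain separate covariances and transition rates.
9. Shuffle the feature vectors in time and refit. One state should dominate, with little switching.

Repeat with other values of τ and report them, since bout lengths can change severalfold. The evidence for Gaussian failure is qualitative and comes from one worm-tracking setup, so compare both emission types on a few larval videos. Events lasting only a frame or two cannot be recovered reliably under a strong penalty.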